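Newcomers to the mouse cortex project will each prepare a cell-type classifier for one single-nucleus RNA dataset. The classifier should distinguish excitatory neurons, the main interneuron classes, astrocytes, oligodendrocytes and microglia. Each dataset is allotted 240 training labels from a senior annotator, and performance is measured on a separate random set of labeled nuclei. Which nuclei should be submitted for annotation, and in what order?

1. **Filter out doublets before selection.** They are invalid training examples and need their own cleanup step.
2. **Submit 20 marker-rich nuclei.** Rotate through the expected types, choosing the remaining nucleus with the highest mean expression of each type's markers. The model needs initial examples before it can rank anything.
3. **Train a random forest.** Use the first 20 principal components of centered, scaled log expression to obtain class probabilities for every nucleus.
4. **Submit the 10 nuclei with the lowest maximum probability.** This is the critical step. Together with step 2, it consistently gives better classifiers than random selection. Moving to the 25th percentile of maximum probability, or the 75th of entropy, looks like a cautious way to avoid missed doublets but consistently gives worse classifiers than random selection.
5. **Require independent confirmation before rejecting a pick as a doublet or debris.** Valid nuclei can be hard to classify too.
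6. **Retrain after every batch,** because new labels change the ranking. Return to step 4 until all 240 labels are used.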